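Until enough time has passed, slow success looks just like failure.

Morpholinos are synthetic molecules that make cells skip a segment of RNA. In flat cultures they act within days, but in mature lab-grown retina their effect can build for weeks, possibly because they enter slowly. An early measurement undersells them.

Likewise, resistant E. coli mutants usually form colonies near an antibiotic spot within two days. Under sulfonamides they need up to about a week, so the usual inspection finds nothing. Both deadlines were borrowed from faster cases.

Exercise.

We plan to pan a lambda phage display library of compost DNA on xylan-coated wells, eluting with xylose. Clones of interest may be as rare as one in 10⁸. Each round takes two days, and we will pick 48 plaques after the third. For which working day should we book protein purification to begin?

Solution. The booking assumes that binders will be visible by a conventional deadline, although slow ones may still be on their way. A rare clone corresponds to the late colony, and picking plaques to the early inspection, so we risk having nothing to purify and blaming the library. Here, though, progress requires further rounds, and waiting achieves nothing.

With T7 phage on glycan-coated wells, net enrichment can be only about 15-fold per round, despite multivalent display and sugar elution. Reaching 10% from one in 10⁸ then takes six or more rounds. For lambda this is only a suspicion, so first dilute a known binder into insertless phage and measure its enrichment per round, E, by plaque PCR. The rounds required are about 7/log₁₀E. Provisionally allow eight, and book purification after day 16, adding time for the pilot, sequencing and subcloning.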